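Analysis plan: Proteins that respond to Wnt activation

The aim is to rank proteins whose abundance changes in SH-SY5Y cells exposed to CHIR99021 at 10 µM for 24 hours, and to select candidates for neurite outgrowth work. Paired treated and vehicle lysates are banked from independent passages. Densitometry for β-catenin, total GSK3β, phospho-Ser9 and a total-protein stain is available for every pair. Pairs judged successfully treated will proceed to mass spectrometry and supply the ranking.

The natural first move is to select pairs with stable GSK3β and an elevated phospho-Ser9/total ratio. That filter could distort the ranking. This exposure can reduce GSK3β abundance, so responsive pairs could be lost and weak responders retained. Protein loss alone can also elevate the ratio.

We will therefore determine eligibility as follows.

1. Each target will be expressed as (band/stain) for treatment over (band/stain) for vehicle.
2. Inclusion will require comparable staining and increased β-catenin. Diminished GSK3β will be allowed but not required, as its extent is uncertain.
3. Several independent pilots, checked by AXIN2 qPCR, will fix a β-catenin threshold outside vehicle variability. It must retain verified pilots and reject vehicle-only pairings.
4. Phospho-Ser9, total GSK3β and their ratio will be tabulated together without affecting inclusion.
5. Uniformly weak lanes will prompt checks of loading, transfer and degradation.

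We will then rank proteins by paired log fold change across eligible samples, controlling the false discovery rate. GSK3α and GSK3β will be analyzed as outcomes and never used as normalization references.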